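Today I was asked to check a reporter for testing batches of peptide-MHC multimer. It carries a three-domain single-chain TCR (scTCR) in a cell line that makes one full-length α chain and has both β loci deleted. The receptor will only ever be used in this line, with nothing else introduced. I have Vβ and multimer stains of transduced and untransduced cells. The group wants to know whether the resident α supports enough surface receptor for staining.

Could this arrangement exaggerate pairing? It would if I were predicting behavior in ordinary T cells. There, β chains capture α, and any supplied Cα competes for the scTCR, so rescue by an unopposed α overstates mispairing. I would then add those competitors and use a CDR3α-silenced construct with parental α to look for Vα replacement.

But this line has no β, will receive no Cα, and is itself the finished reagent. The cells I measured have exactly the partners they will have in use. Adding competitors would model a cell nobody plans to make. Whether α merely lends its constant domain does not affect the request either, provided the receptor binds the right multimer.

I will do the usual analysis. I will gate live single cells, set background with the untransduced sample, and read Vβ alongside cognate multimer. An irrelevant multimer and a repeat stain will check specificity and consistency. If the populations separate cleanly, I will report that the resident α is sufficient.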